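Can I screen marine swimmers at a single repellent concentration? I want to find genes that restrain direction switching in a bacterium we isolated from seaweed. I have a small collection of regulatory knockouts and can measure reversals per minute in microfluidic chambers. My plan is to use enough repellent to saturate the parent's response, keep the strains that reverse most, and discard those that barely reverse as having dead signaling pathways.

You could discard the very mutants you want. Strong stimulation plus a missing brake can shut switching down, apparently by over-signaling. This occurs in Myxococcus, though it is only a possibility in your isolate.

Test each knockout from zero repellent through saturation, with extra points near half the saturating dose and a kinase null for comparison. Keep any that outpace the parent at low doses and then fall quiet. In those, delete a nonessential amplifier and retest at high dose. If weakening the pathway revives switching, the silence probably came from excess signal.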